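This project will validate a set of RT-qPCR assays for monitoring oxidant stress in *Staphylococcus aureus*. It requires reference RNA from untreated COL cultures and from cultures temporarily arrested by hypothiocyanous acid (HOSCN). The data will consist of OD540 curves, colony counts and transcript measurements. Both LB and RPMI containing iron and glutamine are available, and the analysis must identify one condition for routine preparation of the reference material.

We will select the medium by measured growth delay, with LB as the default. Choosing RPMI for its low thiol content would mislead us, because COL is largely unaffected there by 250 µM HOSCN, while 135–250 µM in LB arrests it for roughly one to two hours. Since support for this ranking is limited, we will verify it using one oxidant batch, cultures at OD540 0.5 and volume-matched controls. We will accept a dose, provisionally 175 µM, if arrest outlasts the 30-minute harvest, viable counts hold and growth resumes.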